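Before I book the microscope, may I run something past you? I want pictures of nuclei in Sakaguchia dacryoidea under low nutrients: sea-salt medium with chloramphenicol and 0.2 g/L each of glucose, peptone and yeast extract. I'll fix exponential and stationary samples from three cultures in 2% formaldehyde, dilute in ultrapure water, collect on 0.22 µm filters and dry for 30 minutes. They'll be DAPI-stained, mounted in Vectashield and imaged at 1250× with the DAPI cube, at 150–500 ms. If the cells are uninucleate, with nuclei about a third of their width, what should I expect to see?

What the camera records is blue light excited by ultraviolet, mainly from DAPI bound to AT-rich DNA. Formaldehyde-fixed, dried yeast should admit the dye, and fixation plus the cell wall should keep them intact in ultrapure water.

What else could glow? We have mitochondrial DNA, and possibly polyphosphate or lipid stores, especially in stationary cells. To fool us, these would need to match a nucleus in size, colour and brightness. Mitochondrial nucleoids are much smaller, while DAPI on polyphosphate or lipid tends towards yellow, which a blue bandpass cube largely rejects. A longpass cube may show those granules in their different colour.

Could anything hide the nucleus? This yeast makes carotenoids, but a few micrometres of cell should absorb little of the signal. Filter fluorescence is a likelier nuisance, though it gives a broad background and is low on black polycarbonate. If nuclear staining were absent, we would see haze, faint outlines or scattered specks without a consistent single body. An unstained filter of cells will show us the autofluorescent part of that.

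So we should see one bright blue, round or oval nucleus per cell against dimmer cytoplasm in both phases, perhaps with fine mitochondrial dots. For cells roughly 3 to 5 µm wide, nuclei would span about 1 to 1.7 µm, comfortably above the roughly 0.25 µm resolution of an oil objective. Exponential samples should include some buds without nuclei and occasional dividing nuclei. Go ahead and book, and start at 150 ms, shortening it if the nuclei saturate.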